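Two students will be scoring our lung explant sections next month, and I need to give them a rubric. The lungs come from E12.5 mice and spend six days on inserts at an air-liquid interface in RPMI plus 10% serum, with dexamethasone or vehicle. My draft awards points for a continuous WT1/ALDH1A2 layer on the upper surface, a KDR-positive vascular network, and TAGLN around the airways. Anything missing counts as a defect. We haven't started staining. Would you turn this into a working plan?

The detail that stands out is the six days in culture. By then, WT1 and ALDH1A2 may no longer outline the lung on any surface, including the upper one, and KDR may be a poor guide to vessels. Your vehicle group could fail two of your three criteria. Pairing the mesothelial antibodies gives no protection, because both are affected.

I would proceed in this order:

1. Set the draft aside and pilot every antibody on several independent day-six vehicle explants. Assume there will be no scorable mesothelial layer until these show otherwise.

2. Include uncultured E14.5 lung, with matching fixation and processing, in that staining batch. Proper labeling there alongside poor labeling in explants implicates culture.

3. Admit a marker to the rubric only if it labels the expected structure consistently. Start with EMCN for endothelium, since it can reveal vessels when KDR is unreliable. TAGLN should serve, as should ACTA2. If you want a fibroblast category, try POSTN for matrix. S100A4 is usable too, though its pattern only partly matches the embryo's.

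4. Print this on the scoring sheet: "Do not deduct points for absent, discontinuous or misplaced WT1 or ALDH1A2 alone. Unless these markers passed the vehicle pilot, mark mesothelium as not assessable and leave surface coverage blank." Otherwise, the students may blame dexamethasone or their own technique for something culture does.

5. If you need an answer about mesothelium, plan separate work. You could examine uncultured lungs, fix a series of explants from day zero to look for a usable early window, or validate a mesothelial lineage label.

6. Before real scoring begins, give both students blinded vehicle slides. Rewrite or remove any item that flags them as abnormal.

The pilot matters because these marker problems rest on sparse, qualitative evidence. Their extent and cause are unsettled, so don't describe a missing rim as loss of mesothelial cells.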